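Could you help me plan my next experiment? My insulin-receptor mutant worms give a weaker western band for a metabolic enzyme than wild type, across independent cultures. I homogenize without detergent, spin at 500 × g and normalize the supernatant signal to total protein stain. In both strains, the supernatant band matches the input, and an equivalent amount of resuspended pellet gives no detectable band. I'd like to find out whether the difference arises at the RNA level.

Go ahead with RT-qPCR. Clearing can imitate protein loss when one genotype leaves more of the target in the pellet, as can happen with membrane-associated proteins. Your enzyme is fully recovered in the supernatant in both strains, so your usual blots are a fair measure of abundance. Collect stage-matched animals from at least three independent cultures, and measure the transcript against reference genes that are stable in the mutant. A comparable fall in mRNA would point to transcription or RNA stability. If mRNA is unchanged, examine translation and protein turnover.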